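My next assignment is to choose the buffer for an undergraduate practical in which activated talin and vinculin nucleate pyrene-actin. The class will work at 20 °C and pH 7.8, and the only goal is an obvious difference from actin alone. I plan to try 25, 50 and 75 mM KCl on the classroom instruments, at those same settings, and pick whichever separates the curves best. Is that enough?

I should think about what I'll conclude when the effect fades. At these settings the pair nucleates strongly in 25 mM KCl and no longer does so by 75 mM. That would mislead me if I took it to mean that the proteins can't function under cell-like conditions, since they strongly stimulate polymerization in 100 mM KCl at 37 °C and pH 7.0. For that question I would have to set all three variables together.

But I only need to know what works at 20 °C and pH 7.8, where the students will be. A salt concentration that fails in my pilot will fail in their cuvettes too, whatever the mechanism. Varying only KCl answers my question directly.

At each concentration I'll run actin alone, with talin, with vinculin and with the pair, and compare the steepest slopes. The handout will state the conditions and make no claim about cells. I'll go ahead with the series as planned and use the buffer with the clearest separation, which I expect to be 25 mM.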